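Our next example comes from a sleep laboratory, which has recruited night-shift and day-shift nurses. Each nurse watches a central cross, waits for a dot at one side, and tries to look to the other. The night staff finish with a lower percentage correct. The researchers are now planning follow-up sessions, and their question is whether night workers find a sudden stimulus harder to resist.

Make the cross's disappearance the command to move, let it come before the dot, and compare accuracy at matched times from dot to saccade. Vary the gap from 0 to 350 ms, require a response within 450 ms of the cross vanishing, and collect several thousand trials per nurse. Keep even the quickest guesses, because they show you chance.

Why go to that trouble? A tired nurse might be pulled harder by the dot, lose track of the instruction, or respond at a different moment. One percentage lumps all three together.

A curve pulls them apart. With urgency, as in monkeys doing gap tasks, accuracy sinks below chance around 100 ms. That's capture. The time it climbs to 75% is recovery, your main score. Errors remaining after each group's curve flattens estimate lapses, so allow more time if the night staff are still improving at 300 ms.

Don't assume that timetable everywhere. In unhurried human tasks, reflex-like errors often land at 160–250 ms, and laboratories get mixed results. Locate the dip and plateau in your own recordings.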